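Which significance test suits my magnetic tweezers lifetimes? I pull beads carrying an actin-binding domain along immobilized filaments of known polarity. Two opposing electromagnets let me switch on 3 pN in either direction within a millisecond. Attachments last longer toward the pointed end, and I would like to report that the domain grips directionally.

**Best answer:** No test on those lifetimes can separate a directional grip from an effect of switching the force on. Abrupt loading may alter the bond, so matching the final force is insufficient. That concern rests on a single dynein fragment, but you can check your domain.

Program the coils to raise force from zero at about 5 pN/s. In each direction, compute k(F) = r(F)p(F)/S(F), using the measured loading rate r, rupture-force density p and surviving fraction S. Compare k at 3 pN with your inverse mean lifetimes. Agreement supports your interpretation, while disagreement means the preference depends on how you load.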